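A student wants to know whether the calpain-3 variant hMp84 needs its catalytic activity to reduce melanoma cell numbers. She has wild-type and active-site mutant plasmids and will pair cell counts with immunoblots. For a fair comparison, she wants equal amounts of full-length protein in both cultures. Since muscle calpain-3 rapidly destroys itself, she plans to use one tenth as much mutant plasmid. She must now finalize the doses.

1. Which doses should she start with?

She should use equal doses. In melanoma cells, expect both constructs to give comparable full-length protein and similar fragments.

2. Why might the mutant fail to accumulate?

Inactivation removes only self-cleavage. Other proteases may still cut it, and a splice variant need not share the muscle isoform's rapid autolysis.

3. How would dilution affect her conclusion?

Healthy mutant cultures could then simply reflect underexpression, leaving the role of catalysis unresolved. Because evidence for comparable levels is limited, she should confirm them by blotting at 24 hours before interpreting counts.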